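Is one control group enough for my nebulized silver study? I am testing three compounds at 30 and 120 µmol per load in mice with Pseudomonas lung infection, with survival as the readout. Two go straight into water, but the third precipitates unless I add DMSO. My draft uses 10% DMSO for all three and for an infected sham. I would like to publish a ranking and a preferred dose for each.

Using one vehicle throughout is customary, but it assumes that the solvent affects every group equally. With soluble silver compounds, 10% DMSO appears able to eliminate most or all high-dose protection and turn the dose response backwards. Your sham contains no drug, so it cannot detect this.

Above all, give your two soluble compounds in sterile water at both doses. Then do the following.

1. Dissolve the third in DMSO and dilute to the lowest percentage that holds 120 µmol in solution.
2. Run infected shams for both vehicles concurrently.
3. Add bridging arms of the soluble compounds in that DMSO vehicle. If you cannot afford both doses, keep 120 µmol, where trouble is likelier.
4. At each dose, calculate (treated minus sham survival in DMSO) minus (treated minus sham survival in water), with a confidence interval. Also test a dose-by-vehicle term in a survival model.

If the vehicles disagree, comparisons with your third compound are comparisons of formulations. The evidence is narrow and the mechanism unproven, so let your bridges decide. Neither similar shams nor a nonsignificant test in small groups rules out an interaction.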